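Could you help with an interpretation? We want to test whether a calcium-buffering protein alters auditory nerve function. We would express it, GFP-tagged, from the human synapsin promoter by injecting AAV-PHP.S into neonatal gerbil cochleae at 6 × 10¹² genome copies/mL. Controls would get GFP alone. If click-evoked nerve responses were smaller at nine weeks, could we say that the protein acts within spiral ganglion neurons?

Only your promoter connects the effect to that cell type, and a rule for identifying cells can admit strangers when moved to a new setting. In fetal mouse gonads undergoing sex reversal, the usual marker rule for ovarian granulosa cells also captures a separate supporting-like population, swelling the count.

Your likely strangers are inner hair cells, which turn each click into a signal for the nerve. Buffering their calcium could shrink the response, and you would wrongly blame the neurons. The GFP control cannot separate these explanations.

After neonatal injection, this capsid and promoter can label most inner hair cells along with the neurons, so the site of action would remain open. Measure your construct's distribution first. Take 220 µm vibratome slices at right angles to the modiolus, keeping hair cell rows and their neurons together. Stain for GFP, calretinin and parvalbumin, and score both populations in every turn. If both are positive, report an effect of cochlear expression without assigning it to neurons.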